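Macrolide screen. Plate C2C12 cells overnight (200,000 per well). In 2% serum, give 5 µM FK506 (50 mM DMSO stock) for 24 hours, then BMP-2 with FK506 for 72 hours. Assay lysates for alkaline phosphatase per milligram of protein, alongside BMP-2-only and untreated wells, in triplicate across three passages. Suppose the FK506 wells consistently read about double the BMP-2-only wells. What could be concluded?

Let's list what the FK506 wells receive that the BMP-2-only wells don't. First there is solvent, and DMSO can affect differentiation. Going from 50 mM to 5 µM is a 10,000-fold dilution, so we have 0.01% DMSO. Effects on these cells generally need concentrations of several tenths of a percent or more, so we are far below what could plausibly double alkaline phosphatase. A matched vehicle would be tidy, but its absence doesn't undermine this result.

Next we look at the denominator. Dividing by protein corrects for how much cell material we collect, but FK506 also inhibits calcineurin and could alter growth or myotube formation. For that alone to double our ratio, protein per well would have to halve while total enzyme activity stayed constant. In a dense, low-serum culture where BMP-2 already suppresses myogenesis in both groups, that is unlikely without visible cell loss, and our protein readings would show it. We also want the comparison wells to spend the same first 24 hours in 2% serum, as the parallel design implies.

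Then we ask whether FK506 amplifies BMP-2 or adds an effect of its own. We have no FK506-only wells, so we can't formally separate those possibilities. Amplification is plausible, because FK506 binds FKBP12 and relieves its restraint on type I BMP receptors, although the same action can produce some signalling without added ligand.

We can conclude that 5 µM FK506, given before and during BMP-2, reproducibly raises alkaline phosphatase specific activity about twofold over BMP-2 alone, consistent with enhanced early osteoblastic differentiation of C2C12 cells. To claim synergy we would add FK506-only wells, to assign the mechanism we would examine Smad1/5 phosphorylation and a calcineurin-sparing FKBP12 ligand, and to claim mature osteoblast formation we would need later markers or mineralisation.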